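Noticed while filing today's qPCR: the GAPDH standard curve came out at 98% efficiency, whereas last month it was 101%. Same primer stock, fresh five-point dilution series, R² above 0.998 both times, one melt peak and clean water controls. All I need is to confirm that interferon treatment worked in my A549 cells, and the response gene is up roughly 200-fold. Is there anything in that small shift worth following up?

No, there's nothing to follow up. Efficiencies of 98% and 101% correspond to slopes of about −3.37 and −3.30, a difference you'd expect from pipetting a fresh dilution series. Both sit comfortably within the usual 90 to 110% range, and your R², melt peak and water controls all support a healthy assay.

A shift that small couldn't come close to explaining a 200-fold induction. Your interferon treatment worked, so record today's efficiency and carry on with the same primers.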